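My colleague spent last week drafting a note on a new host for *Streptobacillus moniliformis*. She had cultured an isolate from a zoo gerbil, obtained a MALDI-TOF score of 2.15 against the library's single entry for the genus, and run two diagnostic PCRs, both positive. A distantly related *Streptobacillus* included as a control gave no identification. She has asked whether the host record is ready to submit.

The host claim needs a species identification, and these results establish only the genus. An unrepresented sister species can share enough peaks and primer sites to pass all three tests. Rejecting a distant control does not exclude it.

She should write "*Streptobacillus* sp.", sequence the genome, and calculate average nucleotide identity both ways against the *S. moniliformis* type strain. The record stands if identity clears 95–96%, whereas about 90% indicates another species. Experience of this error is limited and mixed across labs, so she should check before concluding either way.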